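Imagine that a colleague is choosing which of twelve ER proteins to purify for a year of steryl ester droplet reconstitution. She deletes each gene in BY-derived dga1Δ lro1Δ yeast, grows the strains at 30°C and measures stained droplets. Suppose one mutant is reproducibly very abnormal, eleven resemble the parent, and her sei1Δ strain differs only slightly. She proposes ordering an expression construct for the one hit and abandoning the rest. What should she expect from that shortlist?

A shortlist drawn up now could omit proteins that matter, and the reconstitution would inherit the omission. Her assay barely detects the loss of seipin, a central droplet assembly protein, so it says little about the eleven apparent negatives. This yeast stores only steryl esters, and at 30°C its droplets can be few and small, with only a mild seipin defect. Her clear, reproducible hit stands, but the others need another test.

1. She should inoculate overnight precultures of the parent, sei1Δ and the eleven mutants at OD 0.1 into inositol-free synthetic medium containing 20 g/L glucose.
2. She should shake them at 200 rpm for 24 hours at 37°C, which is the essential change, and then check viability.
3. She should stain with 1 µg/mL BODIPY 493/503 and collect super-resolution confocal images.
4. After watershed separation, she should measure objects with circularity 0.8–1.0 and examine the discarded ones for abnormal clusters.
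5. She should compare full size distributions in 0.05 µm bins, as opposite extremes can leave the mean unchanged.

She can expect more droplets and a pronounced sei1Δ defect, with both tiny and supersized droplets. The higher steryl ester share probably contributes, but heat or the accompanying changes in membrane lipids may instead increase dependence on seipin. A new hit therefore would not prove that a protein handles steryl esters directly. Nor can she count on new hits, since the benefit is established only for Sei1 and Ldb16 mutants.

If the control remains unclear, she should check imaging resolution. After that, or if heat harms the cells, she can try a host lacking all four neutral lipid acyltransferases, grown in raffinose, with plasmid-borne ARE1 induced by 2% galactose for 24 hours. This brings overexpression and a different carbon source.

She should order the first construct now, and deprioritize the others only if they look normal beside a clearly abnormal seipin control.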